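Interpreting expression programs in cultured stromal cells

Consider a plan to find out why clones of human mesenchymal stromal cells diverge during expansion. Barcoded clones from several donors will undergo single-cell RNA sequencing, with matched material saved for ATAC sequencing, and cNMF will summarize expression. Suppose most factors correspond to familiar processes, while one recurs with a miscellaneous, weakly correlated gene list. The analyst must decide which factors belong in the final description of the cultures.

Factors arise when cNMF approximates each cell's sparse counts as a weighted sum of gene patterns. The weights are called usages, and nothing requires two cells with high usage to express the same top genes. In ARID1A-depleted pancreatic cancer cultures, a recurrent factor without a dominant pathway or strong coexpression carries real biology while marking no shared state. Both deleting it and naming it misrepresent those cells. In stromal cells this is an untested possibility, so retain the factor while assessing it.

First, normalize usages to sum to one per cell. Select each factor's top 20 genes and top 5% of usage-positive cells. Draw up to 100 cells 200 times and calculate median cell-cell and gene-gene Pearson correlations. Recalculate coexpression in usage percentile bins 0–25, 25–50, 50–75, 75–95 and 95–100 to see whether it stays weak at the top.

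Second, for clones of at least 20 cells, measure dispersion as the median distance to the clone centroid, using 2,000 variable genes and 30 principal components. Spearman-correlate dispersion with median usage.

Third, build the reference that makes these numbers interpretable, since factorization returns factors even from noise. Independently shuffle 1,500 variable genes plus the factor's top 50 across cells and refit the same number of factors, 30 times over. Score the null factors identically, keeping the observed clone dispersions. Calculate P = (b + 1)/(N + 1), where b of N null scores are at least as extreme as the observed one. Test similarity two-sided and dispersion coupling one-sided, looking for lower similarity and stronger coupling.

Finally, because it is unsettled whether technical factors also pass, seek the factor in separately processed donors, matching on properties as well as genes. Compare usage with clone-matched ATAC peak entropy, which also reflects depth and mean accessibility.

List the stromal factor as recurrent and unassigned, and describe it as biological variation once the null comparison and independent evidence agree.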